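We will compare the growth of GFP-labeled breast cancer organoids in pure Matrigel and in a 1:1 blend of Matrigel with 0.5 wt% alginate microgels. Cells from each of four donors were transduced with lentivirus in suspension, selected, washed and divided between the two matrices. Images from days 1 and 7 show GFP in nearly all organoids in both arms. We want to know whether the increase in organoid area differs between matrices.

The analysis will be a standard paired comparison of growth. Matrix composition affects labeling when lentivirus has to cross a gel that has already set. Pure Matrigel then admits almost none, while the microgel blend allows most organoids to be labeled, so fluorescent organoids in the two arms could represent very different samples. Here, transduction and selection took place before embedding, and both arms received the same labeled population. No vector had to cross either gel, so similar positivity is expected and no adjustment for delivery is needed.

We will segment organoids in the GFP channel using the same settings and depth range in both arms. For each well, we will calculate the logarithm of the ratio of median area on day 7 to median area on day 1. We will average wells within each donor and matrix, then subtract the Matrigel value from the blend value for each donor. We will report the mean difference with a 95% paired t interval, treating the four donors as the independent replicates and showing each donor's result.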